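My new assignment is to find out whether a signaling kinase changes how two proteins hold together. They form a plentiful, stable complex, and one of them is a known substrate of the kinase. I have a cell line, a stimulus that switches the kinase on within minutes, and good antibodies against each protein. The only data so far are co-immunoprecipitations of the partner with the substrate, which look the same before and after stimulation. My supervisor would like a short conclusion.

Writing "no remodeling" now would mistake a stable average for evidence about the complexes the kinase actually touches. If it occupies a fraction f and a proportion d of those lose the partner, the existing experiment changes by roughly f × d. With f below a hundredth, even total disruption of that pool would be invisible.

The decisive move is to put the kinase on the beads and examine the subunit ratio there. I'll work in this order.

1. I'll select an antibody against total kinase, so that resting and active forms are both collected.
2. I'll confirm that the substrate remains attached in my detergent, with phosphatase inhibitors included. If the contact is too short-lived to recover, this route is closed.
3. I'll estimate f as (substrate recovered/substrate input) divided by (kinase recovered/kinase input), remembering that washes bias it downward. I expect to need milligrams of lysate.
4. I'll precipitate from resting and stimulated cells and probe for kinase, substrate and partner. Faint eluates get a separate exposure and an IgG comparison, and inputs must be unchanged.
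5. I'll compute partner/substrate and substrate/kinase. A decrease in the former alone points to different composition, whereas losing both subunits in proportion points to reduced binding.
6. I'll check that deleting the substrate removes the partner from the eluate and that inhibiting the kinase prevents the shift. Activity assays will use the kinase-bound material too, since bulk activity is diluted in the same way.

If there is spare lysate, I'll keep a substrate pulldown beside it. That remains the right measurement for the overall state of the complex, or for altered complexes that build up after release.

My conclusion will need some restraint. The approach has been supported mainly by semiquantitative blots of one kinase from one laboratory, so I need independent repeats in my system. A kinase that prefers partner-free substrate could give the same pattern, and the ratio cannot tell me how much downstream signaling this pool supplies.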